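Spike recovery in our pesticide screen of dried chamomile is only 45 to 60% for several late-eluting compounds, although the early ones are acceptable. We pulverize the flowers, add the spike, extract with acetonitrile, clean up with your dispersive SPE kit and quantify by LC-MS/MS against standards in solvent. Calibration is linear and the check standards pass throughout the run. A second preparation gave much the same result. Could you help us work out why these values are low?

The likeliest cause is ion suppression. Chamomile's waxes and other nonpolar components elute late, and standards in solvent cannot reveal their effect. Loss during cleanup comes next, especially if the kit contains graphitized carbon, which retains planar pesticides. The third possibility is poor extraction, if the flowers are extracted dry.

To separate these, spike blank chamomile before extraction, before cleanup and after cleanup, all at the same nominal final concentration. Run these with an unspiked extract and a solvent standard.

If the spike added after cleanup reads low, you have suppression. Use matrix-matched calibration or labeled internal standards, and dilute five- to tenfold if sensitivity allows. Standard addition is the fallback if you have no clean chamomile.

If the drop occurs across cleanup, switch to PSA and C18 with little or no carbon. Should losses persist, try diluted extract without cleanup, since C18 can also retain very lipophilic compounds.

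If it occurs during extraction, soak 2 g of powder in 10 mL of water for 30 minutes, then shake with 10 mL of acetonitrile and add QuEChERS salts. Aim for 70 to 120% recovery against matrix-matched standards.

Also check your final diluent, because hydrophobic pesticides can drop out of mostly aqueous extracts. Keeping at least 50% organic solvent helps, with a 1 to 2 µL injection to protect early peak shapes.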